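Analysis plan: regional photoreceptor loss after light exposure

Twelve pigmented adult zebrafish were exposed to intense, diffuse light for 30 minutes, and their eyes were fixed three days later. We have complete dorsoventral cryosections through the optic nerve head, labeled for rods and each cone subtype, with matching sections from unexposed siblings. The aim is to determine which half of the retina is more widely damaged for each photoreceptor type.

The customary choice would be to split each section at the optic nerve head. However, the zebrafish nerve lies ventrally, so a central damage band can be scored as dorsal while lying mostly in the ventral half. This can reverse the conclusion for rods.

We will instead trace the retinal arc from margin to margin and divide it at half its length. For each subtype, we will measure the lesion length on either side of that midpoint, express it as a percentage of the half-arc, and compare halves within each fish.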